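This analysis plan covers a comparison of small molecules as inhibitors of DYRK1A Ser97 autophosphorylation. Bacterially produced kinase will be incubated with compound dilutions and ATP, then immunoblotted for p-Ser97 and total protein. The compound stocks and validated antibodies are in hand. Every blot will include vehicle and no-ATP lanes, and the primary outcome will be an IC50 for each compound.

All curves will come from DYRK1A Y319E expressed in E. coli at 6 °C and purified cold. Ser97 is normally modified only during folding, so dephosphorylated mature enzyme offers essentially no response. Cold keeps the baseline low, and the mutation mimics the apparent prerequisite, activation-loop tyrosine phosphorylation. Y319D is an acceptable alternative, whereas acidic Tyr321 variants aggregate.

Analysis will proceed only if ATP raises p-Ser97 in the mutant while cold-expressed wild type stays flat. Relative activity, defined as (compound − no ATP)/(vehicle − no ATP), will be fitted with a four-parameter logistic model.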